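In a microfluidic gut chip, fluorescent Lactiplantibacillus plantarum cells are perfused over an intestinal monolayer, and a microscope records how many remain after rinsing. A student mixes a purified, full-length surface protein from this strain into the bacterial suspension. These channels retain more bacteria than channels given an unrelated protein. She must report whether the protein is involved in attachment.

1. What would a hasty verdict of "no inhibition, so no role" miss?

The added protein may link bacteria to the monolayer, overwhelming its own blocking effect.

2. Which reagent should she perfuse next?

She needs a truncated version, shown by flow cytometry to bind intestinal cells while leaving bacteria at background. Parallel channels should receive the full-length and unrelated proteins.

3. Which outcome would support involvement?

Retention should fall below control with the truncated version while rising with the full-length one. The rise alone cannot show that the native protein is used.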